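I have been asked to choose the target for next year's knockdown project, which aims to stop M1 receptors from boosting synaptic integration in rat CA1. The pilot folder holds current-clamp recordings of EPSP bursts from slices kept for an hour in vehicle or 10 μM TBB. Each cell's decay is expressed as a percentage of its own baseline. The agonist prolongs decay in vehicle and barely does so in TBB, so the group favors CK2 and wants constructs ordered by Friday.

Ordering now could commit us to the wrong kinase. CK2 inhibitors prolong EPSPs themselves, and TBB does so even with SK channels blocked. The agonist may have had little room to slow decay further while still suppressing SK current. Setting every baseline to 100% would hide that.

I'll pull the raw time constants today, but the target should be chosen on SK current. I need slices incubated for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB or, to test PKC, 200 nM Go6976. Using gramicidin perforated patch in 1 μM TTX and 10 μM XE-991, I'll step from −50 to +10 mV for 100 ms. I'll measure the tail back at −50 mV at baseline, in agonist and in 100 nM apamin.

The surviving fraction is F = (I_agonist − I_apamin)/(I_baseline − I_apamin). CK2 earns the constructs if its inhibitors move F toward 1 relative to vehicle, judged with confidence intervals. Labs disagree about this pathway, so I want that check in our own slices before we spend anything.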